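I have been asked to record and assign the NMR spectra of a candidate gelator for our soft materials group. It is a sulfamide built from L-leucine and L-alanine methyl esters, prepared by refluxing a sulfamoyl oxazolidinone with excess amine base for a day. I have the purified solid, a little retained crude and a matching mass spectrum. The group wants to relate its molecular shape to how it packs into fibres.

Packing depends on configuration, and a day in hot base may have inverted either α-carbon. I should therefore be ready to assign two compounds. The matching mass cannot reassure me, because diastereomers weigh the same.

If the α, β or carbonyl carbons appear as close twins, I must resist labelling them trace contamination. I will integrate resolved NH or methoxy protons in the solid and the crude, as purification may have changed the proportions. Single lines could conceal overlap, so I also want a D-alanine version to spike in. This scrambling is only thinly documented, for aspartate and glutamate derivatives, and whether our esters suffer it is something I have to measure.

If we have a mixture, I will suggest remaking it through the sulfamoyl chloride. That means heating the leucine ester hydrochloride with sulfuryl chloride in acetonitrile without base, then combining the worked-up intermediate with the alanine salt in ice-cold dichloromethane. Triethylamine goes in last, followed by just 30 minutes at room temperature. I would check that sample too before anyone makes gels.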